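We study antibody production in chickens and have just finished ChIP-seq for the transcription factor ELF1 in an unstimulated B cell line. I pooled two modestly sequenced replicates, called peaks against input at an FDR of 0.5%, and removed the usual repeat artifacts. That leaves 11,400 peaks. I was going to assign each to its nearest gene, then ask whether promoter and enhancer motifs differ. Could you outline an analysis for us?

Before assigning any genes, restrict the list to open chromatin, where ELF1 normally binds. Your FDR does not predict validation. A quarter or more of the peaks could be inaccessible, and those tend to be distal and to fail qPCR, giving you false enhancers and false targets.

1. Find a chicken B cell DNase map. Primary cells of the same lineage can stand in for your line, and ATAC-seq is a reasonable fallback.
2. Trim each peak to its most enriched stretch of about 250 bp and keep only those directly overlapping a sensitive region. This step matters most. Put the rest in another file, and use the same rule for any factor you later compare.
3. Generate 1,000 random region sets, matched in size and sampled from input read positions. Your overlap should be far above theirs.
4. Report the fraction removed among peaks centered within about 500 bp of a transcription start site, and separately among the others. If most peaks disappear, examine the antibody and the map's suitability.
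5. Prepare two new, independent ChIPs. Assay about a dozen randomly chosen regions apiece from surviving peaks, removed peaks, and open sites with no peak. Divide each qPCR percent input by the average for two negative control regions, scoring two or more as bound. Only survivors should pass routinely.
6. Compare motifs, active histone marks, and partner factor overlap. Removed peaks should be clearly poorer. If they are not, or they often validate, revisit the map or the rule.
7. Assign genes to the survivors, and run motif discovery separately on promoter and distal sites.

Expect to sacrifice some true sites. The evidence about removed peaks is thin, so do run the qPCR, remembering that the same antibody cannot reveal its own cross-reactivity. Deeper sequencing with replicate filtering may reduce the gain. Skip this filter if you move to pioneer factors, heterochromatin proteins, or stimulation that remodels chromatin relative to your map.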